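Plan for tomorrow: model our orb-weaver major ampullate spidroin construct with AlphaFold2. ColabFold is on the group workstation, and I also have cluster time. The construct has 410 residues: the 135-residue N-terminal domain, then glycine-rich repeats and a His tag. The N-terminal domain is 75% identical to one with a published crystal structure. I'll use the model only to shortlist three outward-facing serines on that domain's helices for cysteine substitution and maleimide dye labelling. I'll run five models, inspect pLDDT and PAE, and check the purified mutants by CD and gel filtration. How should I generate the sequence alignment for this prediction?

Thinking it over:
My choice is between ColabFold's default MMseqs2 search and a deeper custom search on the cluster. All I need from either is the correct helical bundle, with enough accuracy to tell which serines face the solvent.

Two thirds of the construct is repeats and tag, so the search could collect unrelated glycine-rich sequences and give uneven coverage. That would matter if I wanted a structure for the repeats, but I expect them to be disordered and will ignore them. The N-terminal domain is conserved across spidroins and distinctive enough to find its own homologues. Low confidence in the tail won't undermine a well-predicted domain, and the pLDDT and PAE plots will separate the two.

Spidroins are also a narrow family, and many database entries are fragments lacking the N terminus, so my alignment may be modest in depth. However, at 75% identity to a crystal structure, the fold and helix register are hardly in doubt. ColabFold can use that structure as a template. A more exhaustive search is very unlikely to turn an exposed serine into a buried one.

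The domain does dimerise as the pH falls, so a residue exposed in a monomer model could lie at the interface. That affects which serines I pick, but no alignment would fix it, and I can see that face in the related crystal structure while choosing. Similarly, orb-weaver versions of this domain can carry a native cysteine pair. If mine does, that bears on the reducing conditions for maleimide labelling rather than on the prediction. My planned CD and gel filtration should reveal any gross damage from the substitutions.

Tomorrow I'll submit the construct to ColabFold on the workstation, using the default MMseqs2 alignment with templates enabled, and run the five models as planned. I'm very confident that this is enough for shortlisting three serines, so the cluster time can go to something else.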